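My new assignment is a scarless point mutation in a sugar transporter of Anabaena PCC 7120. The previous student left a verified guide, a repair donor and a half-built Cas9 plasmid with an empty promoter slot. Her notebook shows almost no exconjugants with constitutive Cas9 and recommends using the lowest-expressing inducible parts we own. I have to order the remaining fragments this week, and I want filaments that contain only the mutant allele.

Minimizing expression could get me exconjugants that never finish editing, since every cell has multiple chromosomes. I need a strong promoter held shut by a tight switch. I'll order Ptrc with its 5′ UTR, constant region and riboswitch B. In Synechocystis, PconII edits poorly and riboswitch C leaks despite being weak. That thin evidence may not transfer, so I'll compare designs for uninduced recovery and for surviving fraction times edited fraction on 0.25 mM theophylline. For curing, I'll include PnrsB driving LVA-tagged MazF, after checking that Anabaena can regulate it with nickel.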